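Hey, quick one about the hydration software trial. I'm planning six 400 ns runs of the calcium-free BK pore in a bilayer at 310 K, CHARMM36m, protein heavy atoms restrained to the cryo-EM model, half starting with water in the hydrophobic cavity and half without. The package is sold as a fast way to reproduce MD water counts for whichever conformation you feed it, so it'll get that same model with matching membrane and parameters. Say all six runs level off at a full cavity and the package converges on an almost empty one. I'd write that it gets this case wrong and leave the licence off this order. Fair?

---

The claim being tested is that the package reproduces MD water counts for a supplied conformation. I therefore need the MD to be a trustworthy reference for that conformation, whatever the real channel does.

My first worry is trapping, because hydrophobic cavities can stay wet or dry for a long time depending on how they start. But three runs begin empty, and in this scenario they all fill while the other three stay full. That is good evidence that the wet state is favoured under these conditions. Rare drying beyond 400 ns remains possible, but it is unlikely to turn the average into an almost empty cavity.

Next, calcium-free BK is a plausible candidate for hydrophobic gating, so could the dry answer be the physically right one? An unrestrained pore might narrow and dewet, or lipid tails might enter through the side openings and displace water. Yet the restraints hold the MD near the very model that the package receives, and the membrane is matched. A dry state reached through a different geometry would not excuse the package for disagreeing on this one. Likewise, any bias of the water model towards wetting belongs to the parameters it is supposed to reproduce.

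That leaves small differences, such as residual motion under the restraints or the exact edge of the counting region. These could shift the count by some waters. They would only flip the whole cavity if it sat very close to the wetting transition, and six steadily full runs give me no reason to suspect that.

So yes, I think that's fair, and I'm fairly confident. Run it as planned, and if that is the outcome, write that the package fails to reproduce MD hydration for this restrained BK conformation and leave the licence off the order.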